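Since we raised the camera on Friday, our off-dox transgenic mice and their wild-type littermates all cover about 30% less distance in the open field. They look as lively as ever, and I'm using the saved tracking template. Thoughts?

Your saved template almost certainly still has the old pixel-to-centimetre calibration. With the camera higher, each centimetre covers fewer pixels, so every mouse appears to travel less by the same proportion. A camera about 1.4 times as far from the floor would give your 30% drop.

To confirm it, measure the arena floor in a new video using the template's scale. If a 40 cm side reads about 28 cm, you have your answer. Then I'd do the following:

1. Recalibrate in a copy of the template, using a known length at floor level, since the wall tops are closer to the camera. Keep the original for the older videos.
2. Redraw the arena boundary and zones. These will be misaligned too, so centre time and entries since Friday are also suspect.
3. Check the detection settings. The mice now cover about half as many pixels, so lower any minimum body size, take a new background image, and adjust any movement thresholds set in pixels.
4. Retrack everything recorded since Friday. You shouldn't need to retest the mice, and habituation would change their activity anyway.

If you only have exported numbers, multiply distances and speeds by the true arena width divided by its apparent width. That gets you close, but it won't repair zone measures or immobility scores. Take the factor from the arena rather than from the drop in mouse activity.

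If the scale turns out to be right, or a shortfall remains, play a video with the track overlaid. Look for lost detections or smoothing that swallows small movements, and check that the frame rate and trial length haven't changed. Only if tracking is clean would I look for a real change, starting with whether the arena lighting moved along with the camera.

Once it's fixed, mark the mount position and record a ruler on the floor at the start of each session, so that any video can be recalibrated later.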